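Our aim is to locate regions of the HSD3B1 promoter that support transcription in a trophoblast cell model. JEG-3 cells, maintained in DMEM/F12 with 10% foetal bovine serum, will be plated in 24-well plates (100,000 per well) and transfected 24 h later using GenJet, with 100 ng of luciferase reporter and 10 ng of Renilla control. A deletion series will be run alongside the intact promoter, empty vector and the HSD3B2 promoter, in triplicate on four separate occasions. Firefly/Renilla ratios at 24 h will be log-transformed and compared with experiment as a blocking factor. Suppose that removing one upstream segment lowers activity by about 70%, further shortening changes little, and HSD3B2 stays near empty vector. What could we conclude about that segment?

We would conclude that the segment contains one or more positive regulatory elements needed for full HSD3B1 promoter activity in JEG-3 cells. Its removal leaves about 30% of the activity, and the plateau on further shortening makes it the main contributor among the regions deleted. Renilla corrects for transfection efficiency, and a roughly threefold drop, consistent over four independent experiments, is well beyond ordinary variation in this assay.

A mislabelled or overgrown culture could not create that difference, since every construct goes into the same cells. It would affect only the relevance to trophoblast, and nothing here suggests it: an active HSD3B1 promoter beside a nearly silent adrenal and gonadal HSD3B2 promoter is the pattern expected of placental cells.

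We will therefore report the segment as supporting transcription in this model, giving its deletion construct's activity relative to the intact promoter with a confidence interval based on the four experiments. Finer deletions and binding-site mutations can then locate the responsible elements within it.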